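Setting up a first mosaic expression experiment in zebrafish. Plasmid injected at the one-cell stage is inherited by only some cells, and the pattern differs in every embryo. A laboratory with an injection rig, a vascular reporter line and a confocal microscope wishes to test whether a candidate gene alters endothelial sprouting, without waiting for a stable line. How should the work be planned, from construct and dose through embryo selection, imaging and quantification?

Use Tol2 to express the gene with a fluorescent marker in endothelium, and score individual marked cells in the intersegmental vessels. For a green reporter line, use a fli1 or kdrl promoter driving mCherry linked to the candidate by a 2A peptide. The control is the same construct without the candidate, injected into siblings on the same day.

Inject about 1 nL into the cell at the one-cell stage, containing 25 pg transposase mRNA and clean plasmid. Pilot 10, 20 and 40 pg DNA, and take the highest dose that leaves most embryos normal. Allow 150 to 200 embryos per construct, since only a fraction will have useful clones, and keep some uninjected to check clutch quality.

Raise them at 28.5 °C and select for normal morphology and red trunk endothelial cells, without regard to vessel shape. Match stages carefully, because delay mimics a sprouting defect. Mount laterally in 0.8% low-melting agarose with tricaine, and image the same somites above the yolk extension at 20x with 1 to 2 µm steps. Use 28 to 32 hours for sprout growth and 48 hours for final pattern, adding PTU by 24 hours if pigment interferes.

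Score blind for sprout length, ectopic branches and how often marked cells occupy the tip position. Use control-injected embryos with similar mosaicism as the baseline, comparing all vessels, then marked with marked and unmarked with unmarked. Your gene may affect neighbors through secretion or contact, which could erase the difference within an embryo, or reverse it if the neighbors respond more. If unmarked vessels match those in controls, you can also compare marked with unmarked in the same embryo. Aim initially for 20 informative embryos per group across three clutches, and analyze embryo averages or use a mixed model, because vessels within a fish are not independent.

If marked cells are scarce only with the candidate, suspect toxicity and try inducible expression. To ask whether the gene is required, use F0 CRISPR instead. Raise some injected fish either way, as they are potential founders for a stable line.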